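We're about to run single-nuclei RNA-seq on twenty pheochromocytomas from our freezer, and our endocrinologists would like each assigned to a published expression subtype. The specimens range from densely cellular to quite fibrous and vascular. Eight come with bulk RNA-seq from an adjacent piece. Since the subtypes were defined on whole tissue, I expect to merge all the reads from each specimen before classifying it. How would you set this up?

I would prepare a second profile alongside yours, summing only nuclei that markers and inferred copy number identify as neoplastic. Merging everything usually reproduces a tumor's bulk placement, but counts from normal nuclei sometimes move it, and leaving them out repairs the mismatch even with whole-tissue references.

Process and classify both sets the same way. Because results differ from lab to lab, score each against your eight bulk samples by subtype and correlation, and adopt the closer set. Among the remaining twelve, report concordant calls and flag discordant ones to your endocrinologists as uncertain.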